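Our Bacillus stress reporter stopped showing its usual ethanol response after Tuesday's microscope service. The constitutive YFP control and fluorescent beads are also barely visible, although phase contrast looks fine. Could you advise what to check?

The fluorescence light path is the likely culprit, since dim beads can't be explained by biology. Using the beads and your pre-service settings, check these in order:

- Confirm that the YFP cube and emission filter are correctly seated and match their software positions.
- Look for a partly closed shutter or diaphragm, an inserted neutral density filter or analyser, or a loose light guide.
- Check source power, camera port split, exposure, gain and binning for resets.

To narrow it down, hold white paper above the objective. Weak excitation points to the source side, while a bright spot of the right colour points to emission or the camera. If it stays dim, send the engineer before and after bead images. Once the beads recover, repeat the ethanol test and retake your flat-field images.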